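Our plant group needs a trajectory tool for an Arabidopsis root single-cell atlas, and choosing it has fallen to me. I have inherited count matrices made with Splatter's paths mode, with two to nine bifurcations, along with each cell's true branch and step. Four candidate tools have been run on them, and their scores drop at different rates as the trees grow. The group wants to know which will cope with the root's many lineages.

Simulated counts need not have the shape of the tree in their labels. Splatter applies expression changes from waypoint to waypoint without making new branches head away from old ones. As forks accumulate, more unrelated segments end up close together, and tools link them. These short-circuits hurt some tools far more than others, so the steepest decline may say little about handling a root.

Before ranking anything, I will colour the embeddings by true branch and look for segments folding back. Then I will build nearest-neighbour graphs and calculate the fraction of edges joining branches that share no branchpoint, both in normalized expression and in each embedding. Overlap everywhere points to the simulation, while overlap in just one embedding points to that embedding. This diagnostic is unvalidated, so I will read it alongside the plots. Two or three dimensions can create overlaps, so I will keep more for larger trees and try several settings.

Next I will plot that fraction against bifurcation count, and accuracy against the fraction within each count. Only levels where short-circuits are rare go into the main comparison, with the rest reported separately. My own plots must set that cutoff.

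I will then repeat everything with a differently built simulator, such as PROSSTT, checking its trees too and keeping cells per branch constant.

Branch assignments get normalized mutual information, which penalizes both splitting and merging. Ordering gets gamma = (C − D)/(C + D), where C and D count concordant and discordant cell pairs. I will use only the longest true trajectory, since parallel branches have no common order.

I will recommend a tool only if its lead survives on well-separated trees from both simulators. A lead confined to tangled trees shows tolerance of overlap, which helps us only if root lineages overlap similarly.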